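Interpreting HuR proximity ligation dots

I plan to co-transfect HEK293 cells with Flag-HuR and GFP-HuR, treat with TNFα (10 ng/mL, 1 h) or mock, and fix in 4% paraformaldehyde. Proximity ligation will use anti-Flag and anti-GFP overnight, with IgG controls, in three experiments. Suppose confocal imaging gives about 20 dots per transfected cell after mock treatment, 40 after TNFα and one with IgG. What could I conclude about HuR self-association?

The IgG control measures antibody background, but not chance encounters between two overexpressed proteins or stickiness of GFP. The 20 baseline dots therefore cannot all be assigned to self-association. The stronger comparison is TNFα against mock, where the tags and antibodies are identical.

Would a tag contribution really be equal in both? To explain the doubling, GFP would have to become much stickier or more concentrated near Flag-HuR. There is little reason for TNFα to alter GFP's affinity, and one hour is short for a large increase in accumulated protein. Movement of HuR into the cytoplasm would tend to dilute it, while clustering would reflect HuR's own behaviour. A tag artefact is thus an unlikely explanation, and GFP alone with Flag-HuR would check it.

The remaining limit is distance. Ligation reports epitopes within roughly 40 nm, so HuR molecules sharing an RNA or granule can score without touching.

The result would support the conclusion that TNFα increases close proximity between tagged HuR molecules, with about twice the signal, consistent with increased self-association in HuR-containing complexes. It would not establish direct dimerization or a literal doubling of dimers, which would need further evidence, such as loss of the response with a dimerization mutant that still binds RNA.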